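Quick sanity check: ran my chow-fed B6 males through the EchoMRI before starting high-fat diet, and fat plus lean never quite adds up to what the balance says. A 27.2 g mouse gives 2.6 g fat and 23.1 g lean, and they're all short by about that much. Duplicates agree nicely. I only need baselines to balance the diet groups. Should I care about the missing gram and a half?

No, that gap is normal. EchoMRI picks up signal from fat, lean tissue and free water, but bone mineral, fur and claws are essentially invisible to it. Free water, mostly bladder urine, is also reported separately from lean. Your fat and lean add up to about 94% of body weight, and with a consistent shortfall and good duplicates, these are perfectly usable baselines.

Go ahead and balance the groups on fat mass and body weight, then check that lean comes out similar. If the males are group housed, allocate whole cages, since diet is given by cage and remixing adults starts fights. Rank the cages by mean fat mass and randomise within neighbouring pairs. For percentage fat, divide by the balance weight.

For later scans, keep the same settings and time of day, and run the oil check first. I'd only reweigh and rescan a mouse if its gap were well out of line with the others.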